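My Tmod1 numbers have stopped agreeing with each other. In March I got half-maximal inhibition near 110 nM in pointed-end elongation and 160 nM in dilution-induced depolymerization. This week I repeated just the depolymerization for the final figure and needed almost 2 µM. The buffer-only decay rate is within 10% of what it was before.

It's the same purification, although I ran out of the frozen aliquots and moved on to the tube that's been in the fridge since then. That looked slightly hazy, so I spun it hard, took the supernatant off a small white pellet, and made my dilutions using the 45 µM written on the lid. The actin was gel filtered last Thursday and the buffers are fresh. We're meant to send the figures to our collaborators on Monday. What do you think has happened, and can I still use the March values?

Your Tmod1 has most likely deteriorated in the fridge, and the March values should stand. They came from frozen aliquots and agree across two assays, while your unchanged control suggests the assay is still fine.

The pellet was probably aggregated Tmod1, so the supernatant is no longer 45 µM. Explaining the whole shift would require a drop to about 4 µM, so some remaining protein may also be clipped or inactive.

1. Measure the supernatant today by Bradford or A280, checking for scatter at 320 nm. If it is near 4 µM, correcting the concentrations should reconcile the curves.
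2. Run a gel beside a known standard and compare with your purification gel. Smaller bands indicate proteolysis, while plenty of intact protein suggests misfolding or soluble aggregates. In either case, retire the tube.
3. If you need another run, borrow a frozen aliquot or make a new prep, then snap freeze single-use portions for storage at −80 °C.

For Monday, build the figure from the March data with its own controls and actual replicate count, and record why this week's run was excluded. If March was a single titration, tell your collaborators it is provisional and that a repeat with fresh protein will follow.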